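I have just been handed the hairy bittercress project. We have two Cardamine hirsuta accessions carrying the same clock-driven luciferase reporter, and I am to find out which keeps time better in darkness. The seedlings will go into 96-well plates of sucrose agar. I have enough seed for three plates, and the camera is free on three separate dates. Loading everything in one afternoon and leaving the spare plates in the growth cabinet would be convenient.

Each trace comes from a seedling that was entrained, moved into a well and eventually released into darkness, so it reflects handling as well as genotype. In Arabidopsis, light/dark cycles spent in wells can progressively flatten later oscillations, make more fits fail and push peaks back roughly an hour apiece. My spare plates might deteriorate while waiting.

I will sow separately for each booking, entrain on growth plates, load both accessions late in the day and record from that dusk.

I cannot assume bittercress responds alike. Even in Arabidopsis the evidence is narrow, and confinement has not been disentangled from age. I will first try zero, one, two and three cycles in wells, with equal ages at recording, and inspect damping, failures, second-peak timing and period standard deviation.

I will use FFT nonlinear least squares on an identical window covering three or more cycles. Dropping unfittable seedlings would favor the poorer timekeeper, so I will give each a relative amplitude error of 1, average over every seedling and list percent failures alongside. The lower mean marks the stronger rhythm.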